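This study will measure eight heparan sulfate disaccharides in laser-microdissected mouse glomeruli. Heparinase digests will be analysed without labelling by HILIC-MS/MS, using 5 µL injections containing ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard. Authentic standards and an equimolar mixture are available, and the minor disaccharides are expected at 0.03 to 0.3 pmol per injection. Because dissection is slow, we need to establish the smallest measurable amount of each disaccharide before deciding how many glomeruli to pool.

Base each limit on blanks containing the internal standard, and examine ΔUA,2S-GlcNAc,6S first. As the standard's closest relative, it is the likeliest to receive background from the spike. Sizing pools around the fragile trisulfated species could leave us short by around an order of magnitude. That figure is weakly supported and may vary with lot, spike and instrument, so we will determine it locally.

1. The run will begin with solvent blanks and six blanks containing internal standard alone, ahead of concentrated standards. All analyte transitions will be extracted.

2. Further blanks at 5, 10 and 40 ng/mL will show whether background scales with the spike and thus originates there.

3. Background sharing the authentic analyte's retention and fragment ratios will be treated as a probable impurity, prompting a lower spike or a different lot or standard. Extra resolving power would not help. Background tracking the internal standard's retention will prompt changes to isolation width, fragments or gradient.

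4. The lowest spike that gives precise areas will be used at the same final concentration throughout.

5. We will regress R, the summed fragment area over internal standard area, on amount at 0.025, 0.05, 0.1, 0.25, 1 and 2.5 pmol. Uncorrected curves will be inspected for plateaus and positive intercepts. Detection and quantification limits will be 3.3s/slope and 10s/slope, where s is the standard deviation of R in spiked blanks. Replicate low standards will verify them.

6. Any single-point estimates will be semi-quantitative, using an equimolar calibrant far above background: amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Pools will be sized so that every required disaccharide exceeds its own quantification limit. A pilot digest will be diluted before spiking to reveal shares that rise as input falls. Signals indistinguishable from spiked blanks will be recorded as not detected. If those blanks are clean but sensitivity is poor, we will examine sulfate loss, adducts, adsorption and matrix suppression.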